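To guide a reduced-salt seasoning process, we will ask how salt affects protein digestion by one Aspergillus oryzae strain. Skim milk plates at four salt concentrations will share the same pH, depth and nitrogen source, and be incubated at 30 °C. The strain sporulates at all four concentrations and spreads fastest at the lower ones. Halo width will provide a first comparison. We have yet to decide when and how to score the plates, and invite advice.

Reviewers commonly worry that nitrogen differences will alter protease production, but your media are matched in that respect. My concern is that the treatment changes how quickly the source expands, and the response is whatever remains visible outside that source. Any treatment that restrains expansion can then seem to increase the response, merely by leaving more of it exposed.

With less salt, the mycelium will cover more of the agar it has cleared. With more salt, a slower colony will leave its clearing on view. The comparison is therefore likely to be biased against low salt, and could persuade you that reducing salt costs proteolysis when it does not.

Because A. oryzae can grow across its halo during incubation, I would avoid scoring straight from 30 °C. Even an early reading may fail, as little enzyme will have built up. Take advantage of the fact that secreted protease remains slowly active at a temperature that halts the colony.

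Inoculate replicates with about 1,000 conidia, grow for three days at 30 °C, and mark and photograph the edges. Transfer every plate to 4 °C for seven days, guarding against evaporation. Since salted plates may behave differently, pilot this with uninoculated controls at each concentration. On day ten, report colony diameter and outer clearing diameter alongside halo width, and confirm any important trend with supernatant assays at the salt level, pH and temperature of your process.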